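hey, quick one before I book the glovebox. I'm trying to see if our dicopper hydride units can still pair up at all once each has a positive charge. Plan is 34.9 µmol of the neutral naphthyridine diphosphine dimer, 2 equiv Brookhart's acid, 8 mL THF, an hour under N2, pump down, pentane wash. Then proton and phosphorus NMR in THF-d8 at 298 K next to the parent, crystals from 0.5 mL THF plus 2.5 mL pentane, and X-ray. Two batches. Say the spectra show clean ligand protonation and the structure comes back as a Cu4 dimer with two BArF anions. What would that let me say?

Crystallography represents solution structure best for robust molecules whose connectivity survives dissolution. A hydride-bridged copper dimer may lack that property, so concentration, pentane and lattice packing could favour pairing of cations that separate in THF. That would matter for a claim about the dominant solution species. The question here, however, is whether they can pair at all, and a discrete Cu4 core with bonding-range contacts demonstrates that even if the lattice helps.

X-ray analysis also relies on atoms scattering strongly, which copper does and hydrogen does not. The hydrides and added protons may therefore be poorly located, but the other evidence covers this. Two BArF anions per Cu4 establish the dication, while clean ligand protonation with a retained hydride resonance of the right integral excludes the acid having removed hydride as H2.

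Those results would support saying that ligand protonation gives a dicationic tetracopper dihydride, so one positive charge per dicopper hydride unit does not prevent pairing, as shown in the solid state. Claiming that the dimer also predominates in THF would take further evidence, such as DOSY against the parent, but the present question does not require it. The glovebox can be booked for the plan as written.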